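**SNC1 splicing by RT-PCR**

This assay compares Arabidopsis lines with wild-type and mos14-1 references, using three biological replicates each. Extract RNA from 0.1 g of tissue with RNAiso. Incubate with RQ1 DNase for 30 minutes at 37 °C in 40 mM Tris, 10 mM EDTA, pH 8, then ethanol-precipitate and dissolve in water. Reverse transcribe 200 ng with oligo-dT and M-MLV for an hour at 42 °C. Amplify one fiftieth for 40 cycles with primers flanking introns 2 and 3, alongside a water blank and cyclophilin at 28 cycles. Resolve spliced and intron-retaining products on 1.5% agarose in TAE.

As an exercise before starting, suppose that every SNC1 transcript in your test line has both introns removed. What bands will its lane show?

The DNase buffer contains 10 mM EDTA and no magnesium or calcium, so RQ1 will be inactive. Genomic DNA carried through extraction will precipitate with the RNA, and 40 cycles can amplify even traces.

Expect the short, fully spliced product and, very probably, a larger genomic band identical in size to a transcript retaining both introns. The line would falsely appear splicing-defective. The water blank will stay clean, and cyclophilin at 28 cycles may reveal nothing.

Digest instead in RQ1 buffer containing 10 mM MgSO₄ and 1 mM CaCl₂, adding EDTA only afterwards, and include controls without reverse transcriptase for every sample. Once those are blank, this line should show only the spliced band.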